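Reading quickly, I would have credited the whole reporter signal to GDF8. Acid activates this latent growth factor in partly purified culture medium, but the reporter cells answer to related factors too. Medium without GDF8 can also signal after acid, possibly through the producer cells' own TGFβ, so the estimate runs high.

I would have misread a hydroponic manganese budget as well. Counting whatever leaves the nutrient solution as plant uptake can double the true figure. The remainder possibly precipitates or is oxidised by microbes. Both measurements name a total after one contributor while something else adds to it.

Now for my own job.

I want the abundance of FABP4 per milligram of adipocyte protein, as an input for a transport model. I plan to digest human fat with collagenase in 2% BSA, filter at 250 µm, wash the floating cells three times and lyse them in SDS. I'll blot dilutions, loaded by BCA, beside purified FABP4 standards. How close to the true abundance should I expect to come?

My "adipocyte protein" is another such total, and any foreign contribution will enlarge it. BCA is as undiscriminating as the reporter, and albumin from the digest would be booked to the cells just as missing manganese is booked to plants. Only 5 µL of that buffer holds 100 µg, while adipocytes have little protein of their own. Since the inflated number is my denominator, I should expect too low an abundance, however good the standards are.

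Washing doesn't reliably clear BSA from these cells, even with three extra rounds. Unlike the uncertain contributors in my reading, though, this one is something I add. The cells go straight to lysis, so I'll omit it from every buffer, digestion included, and use 0.05% collagenase I for 45–60 minutes at 37°C. Yield seems not to suffer, but the evidence is thin, so I'll split the first biopsy, isolate with and without BSA, compare yields and probe both lysates for it.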